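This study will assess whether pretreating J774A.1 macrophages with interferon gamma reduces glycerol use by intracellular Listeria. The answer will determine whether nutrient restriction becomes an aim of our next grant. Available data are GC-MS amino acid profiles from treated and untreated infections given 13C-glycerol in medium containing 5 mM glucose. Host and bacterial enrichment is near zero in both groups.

We will not interpret these profiles as showing no treatment effect, because even 2.5 mM glucose can abolish labelling in both fractions. Both groups will be regrown with glucose, washed at infection, and held in glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine for only about six hours to limit harm. Glucose-fed tracer controls will check viability, bacterial counts and the suppression itself, for which evidence is limited. We will compare bacterial enrichment, corrected for natural abundance, only if untreated host and bacterial fractions are labelled. Conclusions will apply to glucose-free conditions.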